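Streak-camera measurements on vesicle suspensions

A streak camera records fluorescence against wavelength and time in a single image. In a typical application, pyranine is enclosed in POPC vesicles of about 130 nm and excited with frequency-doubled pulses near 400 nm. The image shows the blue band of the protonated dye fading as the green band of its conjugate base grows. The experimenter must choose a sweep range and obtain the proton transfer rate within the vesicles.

Choose the sweep for a time constant near 200 ps, so that a window of about 1 ns covers the initial decay. The bulk-water value of roughly 110 ps is a poor guide. Although the cavity is large and the dye hydrophilic, enclosed pyranine can react almost twice as slowly, most likely because it associates with the abundant inner-leaflet lipid.

Spectral resolution cannot usefully separate internal from external dye, and the latter pulls the result towards the bulk value. Remove it by gel filtration immediately before acquisition. Integrate the image over 440–470 nm, then fit the early profile to an exponential convolved with the camera response, with the rate initially 5 ns⁻¹ and free to vary. Leave the recombination tail for separate analysis.

Because support for this starting value is limited, confirm the slowing against free dye and unfiltered suspension under matching solution conditions. A purified sample near 9 ns⁻¹ should prompt a search for escaped dye. The fitted rate describes the enclosed population as a whole, and questions about interfacial proton transfer require a lipid-linked derivative.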